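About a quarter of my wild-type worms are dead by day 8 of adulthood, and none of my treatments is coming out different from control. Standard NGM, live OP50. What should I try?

Sort out the early deaths before testing more treatments. At 20°C, roughly 90% or more of N2 should be alive on day 8. My first bet is that bagged, ruptured or injured worms are being counted as ageing deaths. If you work at 25°C, though, your figure may be close to normal.

Look at the corpses daily in the next cohort. Larvae inside, gut protruding through the vulva, or a worm dried on the wall should all be censored. Deaths just after transfers suggest picking damage, so lift worms on a blob of bacteria with a cooled pick. You can cut transfers with 25 to 50 µM FUdR from late L4, although it can alter treatment effects.

Next comes temperature. Leave a logger beside the plates for a few days and keep bench time short, since a couple of extra degrees noticeably shortens life.

The third suspect is the food. Live OP50 causes some early deaths through pharyngeal infection, visible as a swollen posterior bulb, and contaminants can be much worse. Restreak from frozen stock, seed fresh plates from one colony, and discard any with slimy or coloured lawns. Finally, the stock may have drifted, so thaw fresh N2 and keep it well fed for three generations.

The quickest way to separate these is one untreated pilot comparing current and fresh N2 on live and UV-killed OP50, with about 60 worms each, scored to day 10. Rescue by killed food points to bacteria, and rescue by fresh worms points to the stock. If everything dies early despite correct temperature and censoring, borrow another lab's plates and have a colleague do the transfers.

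The treatments may also be inactive, or your trials too small. Once controls look right, use 100 to 120 worms per group in three trials, with daf-2(e1370) as a positive control. If that works and your treatments are compounds, try a dose range on killed bacteria, because live OP50 can metabolise them.

If treated and control curves repeatedly separate early and then converge, as they can with different bacterial foods at 25°C, logrank may miss the difference. In that case, add the early-weighted Gehan-Breslow-Wilcoxon test, report it as post hoc alongside logrank, and confirm it in a new trial.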